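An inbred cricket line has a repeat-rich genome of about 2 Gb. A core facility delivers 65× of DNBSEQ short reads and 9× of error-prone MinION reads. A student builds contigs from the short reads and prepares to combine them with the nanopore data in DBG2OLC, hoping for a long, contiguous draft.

**1. Why might using every contig hurt?**
Contigs anchor overlaps between long reads. Collapsed repeats link unrelated reads, while tiny or erroneous contigs anchor poorly.

**2. What should she do first?**
She should plot depth against length, find the band of long contigs, and keep those over 300 bp at about 0.5 to 1.5 times its central depth.

**3. Must discarding most contigs shrink the draft?**
No. Long reads can restore that sequence, so length and contiguity may both rise. Evidence is limited, so she should also run the unfiltered set.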